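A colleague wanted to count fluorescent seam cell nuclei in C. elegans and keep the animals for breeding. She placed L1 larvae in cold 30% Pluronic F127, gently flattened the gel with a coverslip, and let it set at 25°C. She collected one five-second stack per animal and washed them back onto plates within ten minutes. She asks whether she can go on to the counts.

Yes, her preparation suits these animals. Movement in this gel becomes a problem with adults, which can crawl through it at roughly 120 µm per five seconds. They need friction against the glass as well, supplied by pressing them to about half their diameter with 30 µm beads setting the gap. Her animals were L1 larvae, and the gel alone holds larvae still. She therefore had no reason to add beads or press harder, and there is no need to repeat the session.

She should count as usual, stepping through each stack and marking every nucleus once at its brightest plane. Experience with F127 differs among laboratories, so as she opens the files she should confirm that the body outline stays in place between neighboring slices. Small internal shifts can be registered if they make two nuclei hard to separate.

Her session was also suitably brief. She can compare the recovered worms with unmounted siblings as they grow, and use the same preparation for the next batch of larvae.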